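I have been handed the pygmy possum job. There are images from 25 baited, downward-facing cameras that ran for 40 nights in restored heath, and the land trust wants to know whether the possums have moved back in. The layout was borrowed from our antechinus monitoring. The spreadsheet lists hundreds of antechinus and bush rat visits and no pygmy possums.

Before I write "not yet", I need to know how often this rig records pygmy possums where they do live. All those other visitors cannot tell me. Baited overhead white-flash cameras can be busy with small mammals yet register Julia Creek dunnarts at roughly a tenth of the box-trap rate per night. I can't borrow that ratio, since results vary among labs and cameras win for many species. I must check for my animal.

I'll look for data from occupied heath with our setup. Failing that, I'll alternate cameras and live traps there, pulling the camera bait while traps are open. Possum events, separated by ten minutes, divided by working nights will give me p.

If every camera ran throughout, our chance of a detection was P = 1 − (1 − p)^1000. For 95% I need ln(0.05)/ln(1 − p) nights, so our effort suffices only if p is about 0.003 or better. I'll also try the lower Poisson limit, and remember that new colonists would be sparse, making P optimistic.

The trust gets P either way. If it is low, I'll say we cannot tell, and propose whichever method detects possums better.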